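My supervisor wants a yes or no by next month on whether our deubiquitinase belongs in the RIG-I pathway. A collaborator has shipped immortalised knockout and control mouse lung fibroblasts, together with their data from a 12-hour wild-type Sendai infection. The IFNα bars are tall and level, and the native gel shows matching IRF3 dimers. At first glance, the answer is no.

Would those bars have moved if the enzyme carried only part of the signal? With wild-type Sendai, possibly not. Evidence for such masking is sparse, so I'll test it directly. First I'll request established C- or V-deficient Sendai for comparison with wild type, then add Newcastle disease virus and transfections of in vitro-transcribed double-stranded RNA. Matching dimers speak only for IRF3. I also need IL-6 and IκBα transcripts for NF-κB, and early IFNα subtypes besides α4 for IRF7. Rescuable losses across stimuli would mean yes. Today my answer is "unresolved".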